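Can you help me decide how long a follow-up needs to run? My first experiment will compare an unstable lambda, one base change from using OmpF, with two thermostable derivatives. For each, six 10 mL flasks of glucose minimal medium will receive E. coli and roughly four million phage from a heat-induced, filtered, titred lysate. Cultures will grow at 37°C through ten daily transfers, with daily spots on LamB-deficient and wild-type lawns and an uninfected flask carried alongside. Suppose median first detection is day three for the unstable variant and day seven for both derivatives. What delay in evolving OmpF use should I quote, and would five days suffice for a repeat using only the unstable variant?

With only one base change needed, the detail to check is whether OmpF users could already be in the shared lysate, giving all six flasks a head start. At a rough frequency of one in ten million for that change, four million phage would carry fewer than one such mutant per flask. Each culture should then produce billions of phage, so new mutants will soon far outnumber any carried in. An inoculum rich in them should also show up on the first day's spots, whereas your median is day three. The timing can reasonably be read as evolution in the flasks.

Quote a delay of about four days, or four transfers, in median first detection for each thermostable derivative. Give the individual flask times too, since you have six per variant and one-day resolution.

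Five days should suffice for a repeat with the unstable variant under the same conditions, leaving two days beyond the expected median. Record any flask still negative as "not detected by day five" and include it when ranking times for the median.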